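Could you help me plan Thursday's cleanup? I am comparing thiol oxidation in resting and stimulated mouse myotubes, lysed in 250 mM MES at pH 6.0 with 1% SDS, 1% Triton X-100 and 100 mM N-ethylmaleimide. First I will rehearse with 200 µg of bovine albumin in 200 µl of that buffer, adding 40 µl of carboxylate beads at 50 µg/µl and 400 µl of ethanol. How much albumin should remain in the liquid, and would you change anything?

What remains in the liquid is whatever escapes aggregation when ethanol meets denatured protein, the likely basis of this SP3 cleanup. Expect less than a tenth of your albumin there. Folded albumin's ethanol tolerance and the negative charges on beads and SDS would suggest heavy losses, but they predict capture poorly. Run your recipe as written, then load the myotube lysates directly, with the N-ethylmaleimide present and no added base. To verify binding, assay the supernatant against standards in the same mixture, multiply its concentration by 640 µl and divide by 200 µg.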